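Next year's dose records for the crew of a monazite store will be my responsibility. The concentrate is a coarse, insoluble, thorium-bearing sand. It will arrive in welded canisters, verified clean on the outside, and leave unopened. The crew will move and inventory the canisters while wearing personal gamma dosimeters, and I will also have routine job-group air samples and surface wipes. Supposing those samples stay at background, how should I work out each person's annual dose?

Monazite makes me think about whether the air records could understate dose. That concern arises when people inhale coarse, insoluble thorium-bearing dust, because bioassay can then imply intakes several times those assigned from job-group sampling. If this crew were filling bags and receiving several mSv a year by inhalation, I would want a urine cross-check wherever the signal should be detectable.

But these canisters are welded, clean and never opened. The sand has no route into anyone's lungs, so assumptions about particle size and breathing mode have nothing to act on. Urine testing would only be an expensive measurement of ordinary background thorium.

Gamma radiation does pass through the canister walls, and the dosimeters measure it. For each wear period, I'll subtract the control badge reading from the worker's reading, then add the net results over the year. I'll file the air samples and wipes as evidence of containment and reassess if a canister is ever damaged. I'll record the summed dosimeter results as usual, with no bioassay programme.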